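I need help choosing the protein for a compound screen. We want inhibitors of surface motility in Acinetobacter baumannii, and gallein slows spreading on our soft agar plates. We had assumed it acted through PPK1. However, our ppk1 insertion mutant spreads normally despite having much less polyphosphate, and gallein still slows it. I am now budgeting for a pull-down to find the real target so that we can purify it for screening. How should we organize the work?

Hold the pull-down, because the target may still be a PPK1. This species carries two. PPK1B supplies much of the measurable polyphosphate, while PPK1A contributes little to that pool yet supports motility and biofilm. A PPK1B mutant would behave just as yours does, with gallein acting on the surviving copy.

1. Search your strain's genome with the PPK1 protein sequence, since annotation can miss paralogs. List PPK2 as well, and map your insertion.

2. Obtain a mutant of each copy and measure spreading and polyphosphate separately. This is the decisive step, so do not discard a mutant for having normal polyphosphate. If every single mutant spreads normally, test a combined mutant.

3. Use opaque cells for motility, and translucent cells if you add biofilm assays. Match passage histories, and compare fresh with passaged cultures.

4. Verify gallein against each purified isoform. Choose a dose from dose-response and growth curves that affects spreading without slowing growth, then give every strain vehicle or gallein.

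5. Fit a two-way ANOVA, spreading = genotype + treatment + genotype × treatment, with Tukey comparisons. Look for a mutant that resembles the treated parent and declines no further with gallein. Make sure the assay could have detected a further decline. A mutant that still responds retains a target.

6. Confirm the assignment by complementation or an independent allele, and record it for that isoform and motility specifically.

Purify the confirmed isoform for your screen even if it is the less active enzyme. Picking the strongest catalyst could give you compounds that lower polyphosphate and leave spreading untouched. Return to the pull-down if none of the copies explains the response.

The division of roles comes from one strain, its mechanism is unknown, and other laboratories report mixed results. Check it in your isolate before ordering the library.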